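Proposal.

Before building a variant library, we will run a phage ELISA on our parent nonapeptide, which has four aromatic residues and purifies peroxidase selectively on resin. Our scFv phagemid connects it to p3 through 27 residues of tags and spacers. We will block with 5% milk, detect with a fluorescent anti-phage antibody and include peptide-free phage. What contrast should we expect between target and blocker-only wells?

Review. The target's enzyme activity would ordinarily threaten an ELISA readout, but your fluorescent antibody avoids that.

Less obviously, selectivity established in one format is being carried into another with a sizeable attachment, which can introduce new contacts. Small probes for RNA can capture more bystander molecules when they carry a built-in desthiobiotin retrieval tag, probably because the addition itself binds weakly.

With your tagged linker, contrast may be poor, wrongly discrediting the parent. On modest evidence, and by an unknown mechanism, aromatic peptides can combine with such linkers to bind blocked wells even when peptide-free phage do not.

Make a version with a three-alanine spacer, without tags or an intervening amber codon. Test both in virion-matched dilution series on target and milk, with peptide-free controls for each. If shortening lowers the milk signal and spares target binding, build the library in the short vector.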